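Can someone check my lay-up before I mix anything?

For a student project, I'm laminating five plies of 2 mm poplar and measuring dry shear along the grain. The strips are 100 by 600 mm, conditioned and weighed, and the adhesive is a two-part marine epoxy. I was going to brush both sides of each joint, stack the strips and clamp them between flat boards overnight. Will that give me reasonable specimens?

Yes, brush both sides. The time to leave one mating face bare is when citric acid is the entire binder in a hot-pressed veneer stack. That process depends on reactions with the wood itself, and two coated poplar faces can delaminate. You have epoxy, which hardens through reaction between its two components, so that restriction does not apply. Wetting both surfaces helps prevent absorbent wood from starving the joint.

Wear gloves, ventilate the room and mix at exactly the supplier's ratio. Wet out the clean mating faces, touch up any patches that soak dry, and add a layer of thickened epoxy if the instructions call for it. Assemble within the working time, with release film between the laminate and your boards.

Tighten the clamps only enough to close the joints evenly and produce slight squeeze-out, since excessive force drives out the adhesive. Allow the full specified cure before cutting and testing, which may take several days even if the clamps can come off in the morning.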